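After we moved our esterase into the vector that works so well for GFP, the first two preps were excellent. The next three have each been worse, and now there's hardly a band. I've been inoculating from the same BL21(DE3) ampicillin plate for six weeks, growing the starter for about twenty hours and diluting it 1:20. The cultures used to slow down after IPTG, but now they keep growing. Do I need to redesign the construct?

Probably not. Two excellent preps show that the construct works. Most likely, cells that no longer express the esterase have taken over, which is why IPTG has stopped slowing growth. The esterase probably burdens them more than GFP does.

There are two main causes:

- Plasmid loss is likeliest. Beta-lactamase destroys the ampicillin in an old plate or long starter, and a 1:20 dilution carries over enough enzyme to clear the new flask too. Fresh cells and tighter selection fix this.
- Host mutants that make little active T7 polymerase can also take over while staying resistant. These call for retransformation and less leaky expression.

To tell them apart, plate equal dilutions of a failing culture with and without ampicillin. Far fewer colonies on ampicillin means plasmid loss, while similar counts point to mutants.

The same next attempt covers both:

- Transform fresh BL21(DE3) with your original verified plasmid, and use colonies within a few days.
- Use carbenicillin at 100 µg/mL, as it is more stable, and add 0.5 to 1% glucose to plates and starters to reduce leakage.
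- Grow the starter for only a few hours at 37 °C, or about 12 hours at 30 °C.
- Pellet it, resuspend in fresh medium to remove the beta-lactamase, and dilute at least 1:100.
- Induce at an OD600 of about 0.6 under the conditions that first worked.

Try three colonies at small scale, comparing uninduced and induced whole cells on a gel. Freeze glycerol stocks from young, uninduced cultures, and retire the old plate.

If fresh transformants also fail, sequence the promoter and insert, and run GFP alongside with fresh IPTG to check the cells and inducer. If expression returns but fades again, use BL21(DE3) pLysS or BL21-AI for tighter control, and induce overnight at 18 to 20 °C. Only then would I reclone, moving the same insert into a kanamycin version of the vector.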